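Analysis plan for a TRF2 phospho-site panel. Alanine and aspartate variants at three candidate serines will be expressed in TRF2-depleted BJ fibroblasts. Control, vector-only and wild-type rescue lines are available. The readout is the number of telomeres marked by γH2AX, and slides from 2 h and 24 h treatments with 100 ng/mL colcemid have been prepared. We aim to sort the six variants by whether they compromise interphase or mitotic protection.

No variant will be classified until its untreated interphase nuclei have been scored. Short-arrest spreads reflect interphase only while the normal delay of around four hours holds, and any variant might shorten it. Evidence for such shortening comes from few alleles, so each needs its own test.

Each of three biological replicates will contribute 45 nuclei, 15 short-arrest metaphases and 30 long-arrest metaphases per line. For each sample type and replicate, excess equals the variant mean minus the wild-type rescue mean.

| Pattern | Interpretation |
|---|---|
| Nuclei show an excess. | Early metaphase foci may be partly inherited. |
| Nuclei are normal, but 2 h spreads show an excess. | Mitotic deprotection is accelerated, and 24 h minus 2 h understates it. |
| Only 24 h spreads show an excess. | Prolonged arrest is still required. |

Normal nuclear counts will be accepted only if vector-only cells show damage that wild-type TRF2 corrects. Control cells will define the ordinary arrest response, which overexpressed TRF2 suppresses. Opposite alanine and aspartate effects will support phosphoregulation, while matching defects may simply reflect intolerance of substitution.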